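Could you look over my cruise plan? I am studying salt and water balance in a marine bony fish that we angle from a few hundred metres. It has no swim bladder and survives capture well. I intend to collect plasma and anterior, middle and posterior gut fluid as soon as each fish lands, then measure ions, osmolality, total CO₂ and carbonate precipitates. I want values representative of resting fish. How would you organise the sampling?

I would divide the catch and build the study around fish that have recovered. The trip up the line probably drives seawater into the intestine, making the anterior fluid saltier and poorer in magnesium. That resembles an absorption gradient, and quick dissection cannot undo it.

Sample a minority aboard to document the post-capture state. Put the rest directly into aerated tanks at bottom temperature. Spread their sampling between roughly nine days and seven weeks, checking for a plateau, as the shortest adequate recovery is unknown. Stop feeding and handling at least four days beforehand.

For both groups, draw blood, euthanise, note any food in the gut, collect segments separately and remove solids identically. Fit group, segment and their interaction, with fish as a random effect. A sodium and chloride gradient confined to deck fish, with anterior osmolality well above plasma, points to intrusion, although this design cannot exclude a pressure effect.

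Report resting ions and osmolality from the recovered group. Deck collection appears adequate for total CO₂ and for precipitate mass and mineral composition.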